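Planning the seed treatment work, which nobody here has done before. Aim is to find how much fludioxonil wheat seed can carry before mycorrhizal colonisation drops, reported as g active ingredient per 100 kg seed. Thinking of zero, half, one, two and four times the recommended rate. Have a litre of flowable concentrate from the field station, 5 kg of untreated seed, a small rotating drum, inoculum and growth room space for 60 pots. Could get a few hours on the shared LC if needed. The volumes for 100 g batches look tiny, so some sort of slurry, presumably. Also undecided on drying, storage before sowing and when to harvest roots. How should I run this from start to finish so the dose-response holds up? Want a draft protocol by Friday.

Your rates are sensible. Use a constant slurry volume and book the LC, because small batches can lose much of their dose to the drum.

1. Treat three independent 100 g batches per rate, with four pots each, giving 60 pots.
2. Check your label. For a 25 g/L product recommended at 5 g active per 100 kg, batches need 0, 0.1, 0.2, 0.4 and 0.8 mL, made up to 1.5 mL with water. Shake the concentrate well and mix tenfold quantities for easier pipetting.
3. Work upwards, conditioning the drum with spare seed and slurry at each rate. Tumble for two minutes.
4. Air dry overnight, store cool and dark in paper bags, and sow within a week. Check germination on 50 seeds per batch.
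5. Extract 5 g per batch in acetonitrile for LC, including spiked untreated seed for recovery. Calibrate with a certified fludioxonil standard, since the concentrate may differ from its labelled strength.
6. Sow in pasteurised, low phosphorus sand and soil with 5 to 10% inoculum, in randomised blocks.
7. Harvest at about four weeks, since early effects can fade. Clear roots in 10% KOH, stain with ink and vinegar, and score 100 intersections blind.
8. Fit colonisation against measured loading, with batch as the replicate. If nothing drops, report the threshold as above your highest loading.

Start a few untreated pots now to confirm the inoculum gives roughly 30% colonisation or more by harvest.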